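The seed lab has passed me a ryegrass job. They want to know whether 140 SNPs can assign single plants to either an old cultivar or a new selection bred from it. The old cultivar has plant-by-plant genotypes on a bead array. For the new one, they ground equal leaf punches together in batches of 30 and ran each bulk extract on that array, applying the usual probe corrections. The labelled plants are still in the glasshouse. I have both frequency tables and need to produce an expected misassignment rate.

Mixing leaves before extraction still gives me pooled DNA, and having just one side pooled is enough to inflate Fst. Signal error looks like divergence, while alleles apparently lost during breeding may simply be too rare to detect. Taking the table literally could understate misassignment, even with fresh bulks as a test set.

So I'll genotype the plants behind several bulks, preferably ones unused for calibration. Their Fst against the old cultivar, calculated from bulks and then from individuals, gives me the excess across the array and across the panel.

Only the new selection needs adjusting. Its zeros become 0.025 and its ones 0.975, subject to what the individual plants reveal. For each frequency f, I'll sample Beta(kf, k(1 − f)), with k = 200, until a value falls nearer the old cultivar's. If simulated panel Fst declines by less than the excess, I'll reduce k before assigning plants.

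Independent seed lots will help check marker selection bias. The shift is only a conservative device, and I have no validation for leaf bulks, so my paired typing matters.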